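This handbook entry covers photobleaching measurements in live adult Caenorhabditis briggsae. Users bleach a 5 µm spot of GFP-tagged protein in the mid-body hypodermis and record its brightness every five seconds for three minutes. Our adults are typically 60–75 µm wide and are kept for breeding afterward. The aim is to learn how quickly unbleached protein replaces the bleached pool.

1. Add 30 µm beads to cold 30% w/v Pluronic F127. In gel, C. elegans adults move about 120 µm per five seconds uncompressed, 24 µm with 40 µm beads, and 1–2 µm with these.
2. Press the coverslip onto the beads within two minutes. Flattening worms to half their diameter or slightly less provides the necessary friction.
3. Track a landmark once the gel sets, because results vary between labs and this species is an extrapolation.
4. Release worms with buffer within ten minutes, since brief flattening is generally well tolerated.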